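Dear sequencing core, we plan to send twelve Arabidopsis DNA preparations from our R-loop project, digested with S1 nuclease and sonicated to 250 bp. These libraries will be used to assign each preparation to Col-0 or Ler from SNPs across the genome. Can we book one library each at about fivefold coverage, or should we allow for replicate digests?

Thanks for the details. A digest upstream of sequencing can redraw the ends of fragments, which matters whenever those ends are read as biology. In R-loop mapping, S1 shifts boundaries and distorts strand-specific maps, conceivably by damaging hybrids. For that purpose we would specify mung bean nuclease, 5 U per 100 µl overnight at 37 °C, which leaves them largely whole.

Your assignments, however, rest on which base appears at many thousands of positions. S1 may well move some ends or cost you some fragments, but it cannot turn Col-0 alleles into Ler alleles. Keep your digest, and book one library per preparation.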